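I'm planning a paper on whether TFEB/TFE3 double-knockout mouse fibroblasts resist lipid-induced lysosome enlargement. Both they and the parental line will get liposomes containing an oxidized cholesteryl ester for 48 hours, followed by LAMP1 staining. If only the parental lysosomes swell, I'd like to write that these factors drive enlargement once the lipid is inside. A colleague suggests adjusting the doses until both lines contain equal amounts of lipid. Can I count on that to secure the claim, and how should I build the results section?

Most people would start with a figure comparing lysosome size at one shared dose. That figure can make cells that hold hardly any lipid look resistant. In one pair of these lines, the knockout accumulates less dextran even when fed, and such liposomes leave it with normal-sized lysosomes and no detectable cholesterol gain. Poor entry is the most plausible reason, though rapid disposal would also fit. Labs disagree about uptake in these knockouts, so your paper needs its own measurement.

Adjusting the dose is a sensible attempt at a fix, but your knockout may never reach the parental load. I would proceed as follows.

1. At 48 hours, measure the cargo per milligram of protein in each line and subtract its vehicle value. This matters more than any extra imaging. Total cholesterol will serve, but it is indirect, as damaged lysosomes can also collect lipid from the medium.
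2. Measure dextran accumulation in parallel, but let the cargo decide. General uptake markers do not all agree.
3. If the loads are equal, keep the shared dose.
4. If the knockout holds less, vary dose and exposure time, going higher for the knockout. Give every condition a matched vehicle control.
5. Plot lysosome size against measured load, and compare the lines where they overlap, preferably at several levels.
6. If they never overlap, try a different delivery route, or load parental cells and then deplete the factors.

Open the results section with the loads. If knockout lysosomes stay smaller at equal load, write that the factors contribute to enlargement after uptake. If the curves coincide, write that the difference in load accounts for the apparent resistance. If you cannot obtain overlap, report lower accumulation and less enlargement at equal dose, and take the claim about events inside the cell out of the manuscript.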